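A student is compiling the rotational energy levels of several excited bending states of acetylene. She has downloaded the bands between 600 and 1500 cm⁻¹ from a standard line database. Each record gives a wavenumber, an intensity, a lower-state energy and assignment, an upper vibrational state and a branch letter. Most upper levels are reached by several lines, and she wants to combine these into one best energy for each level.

Begin with how a record arises. A parent list supplies a transition at ν = E′ − E″. The database stores the lower rotational number J″ and a letter, P, Q or R, from which the user infers J′ = J″ − 1, J″ or J″ + 1. Upper e/f parity is also inferred, since Q changes it while P and R preserve it.

The term value T = E″ + ν does not involve the letter, but the group into which T is placed does. A wrong letter therefore files a correct energy under the wrong state.

With rotational constant B, levels follow E(J) ≈ G + BJ(J + 1), where G is the vibrational energy. A line labelled J that really reaches J − 1 gives T − E(J) ≈ −2BJ, nearly −50 cm⁻¹ for acetylene at J = 20. If a fraction f of a group is misfiled that way, its mean falls by 2BJf. Once intruders dominate, the median fails too.

It follows that lines must be identified by fields independent of the letter.

1. Locate the parent list from the reference codes, mark calculated positions and set aside incomplete assignments.
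2. Pair records by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, under common temperature and abundance conventions. Check that pairs remain unique and stable as the tolerances change.
3. Count agreeing, differently labelled and unmatched lines.
4. Resolve disagreements by finding which allowed, trusted upper level equals T. This also works without a parent list. Check raw records for parsing mistakes, then correct branch and parity, retaining the originals.
5. Group without a wavenumber window and average only empirical positions. Report relabellings, position differences and unmatched lines separately.

On logarithmic plots of absolute residual against wavenumber, label errors should disappear after repair for strong and weak lines alike. The fault is documented for just one isotopologue of another molecule, so if her count is negligible, the supplied labels will serve.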